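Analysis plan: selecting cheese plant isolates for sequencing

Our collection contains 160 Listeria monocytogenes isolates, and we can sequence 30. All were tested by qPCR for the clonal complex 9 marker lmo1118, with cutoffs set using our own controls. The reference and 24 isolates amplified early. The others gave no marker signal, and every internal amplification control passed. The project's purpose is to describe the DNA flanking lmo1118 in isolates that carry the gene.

A hasty verdict that the negatives need further typing would waste reactions and genomes. That precaution belongs to strain tracing, where near-identical members of a clone can lack lmo1118 and should be excluded only by assignment to another complex. Here, carrying the gene is itself the criterion for inclusion, so an isolate that has lost it is correctly left out. The controls also give no sign of failed reactions. We will set the negatives aside, sequence the 24 positives, and compare the flanking regions, confirming their assembly against the reads.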